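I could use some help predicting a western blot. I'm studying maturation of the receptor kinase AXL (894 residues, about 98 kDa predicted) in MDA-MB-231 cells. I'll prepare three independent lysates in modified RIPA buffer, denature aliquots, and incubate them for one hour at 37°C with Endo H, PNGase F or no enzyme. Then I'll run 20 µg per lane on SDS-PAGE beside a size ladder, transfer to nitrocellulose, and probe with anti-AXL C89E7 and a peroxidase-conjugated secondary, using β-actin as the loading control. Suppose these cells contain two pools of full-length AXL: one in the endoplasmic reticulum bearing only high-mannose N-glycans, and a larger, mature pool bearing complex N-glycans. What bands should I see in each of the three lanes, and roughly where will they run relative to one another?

You should see two bands without enzyme, two more widely separated bands with Endo H, and essentially one with PNGase F. All the sizes below are rough.

In the untreated lane, expect a stronger band near 140 kDa, which is mature AXL, and a weaker one near 120 kDa, which is the endoplasmic reticulum form. Both run above the predicted 98 kDa because of their glycans. Complex glycans are generally larger and more varied, so the upper band may also be broader.

With Endo H, the strong upper band should stay near 140 kDa, while the 120 kDa band disappears and is replaced by one near 100 kDa. Endo H removes high-mannose chains, leaving a single GlcNAc at each site, but cannot cut complex chains made in the Golgi.

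With PNGase F, both bands should collapse into one near 100 kDa, containing roughly their combined signal. This enzyme removes both classes of N-glycan from denatured protein. The product will run at about the same position as the lower Endo H band, since the leftover GlcNAc residues add too little mass to resolve readily. Any other modifications on mature AXL could leave it slightly higher or broader.

Could bands so far from the predicted mass be other proteins recognised by the antibody? To mislead you, an unrelated protein would have to bind this monoclonal, run in the same region and deglycosylate to AXL's core size. That is unlikely, particularly in MDA-MB-231 cells, where AXL is abundant. The convergence of both bands near 100 kDa itself supports their identity.

β-actin should remain near 42 kDa at similar intensity in every lane, and all three lysates should give the same pattern. The Endo H-sensitive band marks the immature pool, and the stronger, resistant band marks AXL that has been processed in the Golgi.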